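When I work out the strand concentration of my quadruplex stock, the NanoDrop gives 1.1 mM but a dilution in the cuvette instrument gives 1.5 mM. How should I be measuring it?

Trust the cuvette value for now. A millimolar quadruplex stock typically has an A260 in the hundreds, where a NanoDrop can read low.

- Mix the stock well and make three independent dilutions to an A260 of 0.2 to 0.8. About 500-fold usually works, done in two steps using at least 10 µL each.
- Dilute in water, heat at 90 to 95 °C for five minutes, and read hot in a stoppered cuvette against a matching blank, since folding alters absorbance.
- Subtract A320 and use the sequence's nearest-neighbour extinction coefficient, because the generic ssDNA factor could also explain part of your discrepancy.

Replicates should agree within 5%. For better absolute accuracy, digest with nuclease and use the summed nucleotide coefficients. For routine checks, the NanoDrop is fine on a 50-fold dilution.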